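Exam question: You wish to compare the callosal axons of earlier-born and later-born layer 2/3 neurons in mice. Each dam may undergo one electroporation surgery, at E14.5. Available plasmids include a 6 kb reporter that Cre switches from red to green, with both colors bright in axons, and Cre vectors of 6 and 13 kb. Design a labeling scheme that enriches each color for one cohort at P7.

Model answer: Faint axonal labeling is the obvious concern, but both reporter colors are stated to be bright enough.

The useful feature is that the cohorts begin at different distances from the DNA source, while the available molecules differ in length. A porous barrier holds back long molecules more than short ones under a field. Living tissue probably does likewise, allowing one component to be concentrated in the nearest cells.

Those cells line the ventricle and generate the later-born neurons. The 6 kb Cre vector should accompany the reporter everywhere, giving colors that say little about age. The 13 kb vector should lag, leaving more of the older cells unswitched.

I would therefore mismatch the sizes deliberately, since a larger plasmid favors later-born, superficial neurons and a smaller one also labels earlier-born, deeper ones. After checking supercoiling on an uncut gel, I would mix reporter at about 2 µg/µL with the 13 kb Cre at 15–25 ng/µL. I would titrate toward equal color counts, comparing doses between hemispheres in pilot animals. Around 150 ng/µL can abolish red and dim green. Before comparing axons in unilaterally labeled mice, I would verify within each brain that green somata lie nearer the pia on average, expecting considerable overlap.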